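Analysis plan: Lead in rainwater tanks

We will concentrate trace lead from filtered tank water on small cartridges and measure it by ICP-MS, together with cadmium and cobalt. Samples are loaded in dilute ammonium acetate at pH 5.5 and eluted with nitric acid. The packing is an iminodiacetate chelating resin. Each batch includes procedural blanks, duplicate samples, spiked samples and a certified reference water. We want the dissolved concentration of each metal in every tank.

Spike recovery will serve as the measure of extraction performance. That measure can mislead when a DNA sorbent is supposed to recognise lead by sequence, because in dilute buffer its backbone and support also hold divalent metals. Such work needs a medium that suppresses background binding, and a control DNA cartridge.

Our packing contains no DNA. Its iminodiacetate groups are meant to collect many metals, which the spectrometer then distinguishes by mass. We will therefore keep the acetate buffer and proceed conventionally.

1. We will calibrate with standards matched to the eluent acid and correct drift with an internal standard.
2. We will calculate each tank concentration as (eluate concentration − blank eluate concentration) × eluate volume / sample volume.
3. We will calculate recovery as 100 × (mass found in the spiked sample − mass found in the unspiked sample) / mass added.
4. We will repeat batches whose spikes, duplicates or reference water fall outside the laboratory's preset limits.

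Cadmium and cobalt eluting alongside lead will be read as normal operation.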